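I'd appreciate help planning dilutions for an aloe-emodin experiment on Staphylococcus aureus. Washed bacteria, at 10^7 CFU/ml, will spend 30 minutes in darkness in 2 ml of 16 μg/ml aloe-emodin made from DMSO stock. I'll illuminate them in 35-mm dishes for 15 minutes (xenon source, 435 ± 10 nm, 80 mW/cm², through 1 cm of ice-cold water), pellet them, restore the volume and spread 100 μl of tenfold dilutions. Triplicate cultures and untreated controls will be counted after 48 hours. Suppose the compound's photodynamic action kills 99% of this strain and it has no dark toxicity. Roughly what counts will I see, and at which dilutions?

Your light dose is 72 J/cm². Could that kill cells by itself? Staphylococcal porphyrins absorb most strongly near 405 nm and much less at 435 nm, while the water filter and shallow, weakly absorbing suspension limit heating. Any direct killing should be small beside a hundredfold drop and would not shift your plating range.

Untreated suspensions contain 10^6 CFU per 100 μl, and 99% killing leaves 10^4, or 10^5 CFU/ml.

Plate untreated and any dark controls at 10^-3 to 10^-5, and treated samples at 10^-1 to 10^-3. Expect roughly **100 colonies at 10^-4 for controls and 100 at 10^-2 after treatment**, with about 1,000 and 10 on the neighbouring plates.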